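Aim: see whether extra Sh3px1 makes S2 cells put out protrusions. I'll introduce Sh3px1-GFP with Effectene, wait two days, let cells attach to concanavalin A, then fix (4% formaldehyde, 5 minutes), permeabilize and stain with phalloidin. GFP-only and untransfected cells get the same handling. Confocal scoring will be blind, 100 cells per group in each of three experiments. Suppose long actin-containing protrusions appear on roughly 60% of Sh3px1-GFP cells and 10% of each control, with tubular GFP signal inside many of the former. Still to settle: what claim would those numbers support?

Your difference is about 50 percentage points, or roughly 180 positive cells against 30 in each control. Counting noise at 100 cells is only about three to five points, so any competing explanation has to be large and specific to the fusion. The matching controls already argue against Effectene, GFP expression or concanavalin A as the cause.

Preparation could shrink cells and leave strands behind, or break fine processes. However, formaldehyde crosses a cell a few micrometres thick within seconds and crosslinks over minutes, and five minutes is ordinarily enough to hold actin structures for phalloidin staining. An artefact would have to affect an extra half of the Sh3px1-GFP cells while sparing both controls. Some breakage is more plausible, and that would tend to understate your effect.

Timing also deserves a look. S2 cells spread in roughly 30 to 60 minutes, whereas the protein has had two days to accumulate. If it slowed spreading or caused the edge to withdraw, you could be counting residual fibres. That would have to happen in most positive cells and should be evident as small or collapsed cell bodies in the images you are already collecting. Nothing you describe suggests it, although only live imaging would show how the processes form.

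Those numbers would support the claim that overexpressing Sh3px1-GFP promotes long, actin-containing protrusions in S2 cells on concanavalin A, raising their frequency about sixfold, from 10% to 60%. You can add that the fusion often localises to internal tubular structures, consistent with membrane bending by its BAR domain. Keep the wording to overexpression of the tagged protein, since the experiment does not establish that endogenous Sh3px1 is required for protrusions or that the tubules cause them.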